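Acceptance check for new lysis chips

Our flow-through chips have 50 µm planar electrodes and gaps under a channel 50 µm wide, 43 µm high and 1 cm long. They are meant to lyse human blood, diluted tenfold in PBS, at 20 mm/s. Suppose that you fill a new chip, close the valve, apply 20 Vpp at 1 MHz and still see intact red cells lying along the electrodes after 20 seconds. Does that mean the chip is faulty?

1. Withhold judgement. Stationary cells can survive on electrode centres in a chip that lyses flowing cells, though this rests on a passing observation.
2. Pump fresh sample at 20 mm/s for 10 seconds unpowered, to confirm that intact cells exit.
3. Apply 20 Vpp and film both ends. Expect the outlet to clear within about 20 seconds while cells still enter.
4. Keep the outlet well below 55 °C, because heat alone ruptures cells there.
5. Switch off. If the outlet cleared and cells now reappear, pass the chip for visual clearing.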